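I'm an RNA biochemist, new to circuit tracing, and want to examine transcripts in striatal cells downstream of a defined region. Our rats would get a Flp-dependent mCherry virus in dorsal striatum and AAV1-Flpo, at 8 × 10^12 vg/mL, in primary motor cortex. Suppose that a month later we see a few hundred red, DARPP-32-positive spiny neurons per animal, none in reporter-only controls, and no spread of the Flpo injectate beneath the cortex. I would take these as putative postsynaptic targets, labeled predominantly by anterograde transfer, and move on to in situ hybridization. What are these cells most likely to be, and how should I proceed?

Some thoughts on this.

The first thing I would ask is whether Flpo could reach these cells backwards, because AAV1 travels retrogradely as well as crossing to downstream neurons. That confounds reciprocal pathways, but spiny neurons project within the basal ganglia and send no axons to motor cortex. Your DARPP-32 staining therefore largely closes that route. Direct infection is unlikely if the injectate stayed in cortex, and the blank controls argue against a leaky reporter.

Next I wonder what the infected cortical neurons do over that month. Their terminals sit in the reporter injection and could take it up, and since those neurons contain Flpo, their axons could turn red. That would add fluorescent fibres around your cells, but would not explain filled, DARPP-32-positive cell bodies. The terminals might also release some virus to neighbours they do not contact synaptically. I cannot exclude that for any one cell, though your words "putative" and "predominantly" already allow for it.

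Could the label keep spreading, through thalamus or between spiny neurons? The vector does not replicate, so a second transfer would depend on the few particles surviving the first and should be rare. Your titre is somewhat low for this method, which should reduce yield without changing the route, and a few hundred cells fits inefficient transfer. It also means that many unlabeled neighbours will receive motor cortex input, so they cannot stand for unconnected cells.

I am fairly confident that these are mostly direct postsynaptic targets of motor cortex, labeled by anterograde transfer. Go ahead with the in situ hybridization, including an mCherry probe so that you can still identify the cell bodies if processing destroys their native fluorescence.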